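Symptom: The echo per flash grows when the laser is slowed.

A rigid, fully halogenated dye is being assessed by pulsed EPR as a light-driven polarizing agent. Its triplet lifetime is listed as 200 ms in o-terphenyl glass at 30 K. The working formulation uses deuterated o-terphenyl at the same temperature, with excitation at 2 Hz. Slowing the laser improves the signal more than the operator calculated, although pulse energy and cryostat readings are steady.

Remeasure the triplet lifetime in the deuterated host, allowing for it to be about a third longer than listed. Triplets left over from one flash reduce the ground-state population available to the next, and you may have more of them than you calculated.

The listed value need not transfer, because 1/τ = k_intrinsic + k_matrix. At 200 ms the sum is just 5 s⁻¹, so losing a host contribution of around 1 s⁻¹ makes a clear difference. A dye without hydrogen is still susceptible, possibly because the host's C–H vibrations accept energy more readily than C–D vibrations do.

1. Adopt 1.3 to 1.4 times the listed lifetime for now, or 260 to 280 ms. Survival between flashes is exp[−1/(fτ)]. At 2 Hz, 280 ms would leave 17%, where you expected 8%.

2. Drop to 0.4 Hz and record the echo against time after excitation. Cover at least five expected lifetimes, or 1.4 s, and go further if the signal has not reached baseline.

3. Treat the early loss of polarization and the later decay of the absorptive signal as separate components. Take τ from the later one, after confirming that spin–lattice relaxation is much faster.

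4. Choose a tolerable surviving fraction r and set f ≤ 1/[τ ln(1/r)]. If τ proves to be 280 ms, 0.75 Hz keeps survival under 1%.

5. Repeat at half that rate. The fault is cleared when neither the echo per flash nor the fitted lifetime moves. Otherwise, slow down further and check for laser heating.

6. File the lifetime with the host and its isotopic composition.

Support for the one-third allowance is limited, and the mechanism is unproven. Oxygen content and glass quality can also shift lifetimes. Before attributing a change to deuteration, prepare both hosts identically and calculate Δk = 1/τ_H − 1/τ_D.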